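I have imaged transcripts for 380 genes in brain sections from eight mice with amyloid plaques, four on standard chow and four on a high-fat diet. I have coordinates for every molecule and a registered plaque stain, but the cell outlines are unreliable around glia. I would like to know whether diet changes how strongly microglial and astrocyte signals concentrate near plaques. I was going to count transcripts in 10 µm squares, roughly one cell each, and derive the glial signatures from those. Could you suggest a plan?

Start with 40 µm squares, extract signatures by independent component analysis (ICA), and settle the width by counting the genes that contribute to each component.

ICA separates overlapping sources, so a square can hold several cell types. However, it needs enough transcripts for each type's genes to vary together. With your panel, 10 µm squares will probably hold sparse fragments, and components may describe single genes. Your "microglial" curve could then track the regulation of just one marker.

1. Bin at 10, 20, 30, 40, 60 and 90 µm, dropping bins with fewer than five transcripts.
2. At each width, normalize with sctransform, keep all genes, and run FastICA with about 100 components.
3. Flip each component so its most extreme weight is positive, and retain those with kurtosis above 3.
4. Within each component, calculate z = (loading − mean loading) / standard deviation of loadings. Count genes with |z| ≥ 3 as contributors.
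5. Plot against width the fractions of components with one contributor and with at most three. Choose a width safely above their sharp rise that still distinguishes plaque surroundings from distant tissue. Do not choose by kurtosis or reproducibility, since a lone gene can score well on both.
6. Annotate components from their contributors and maps. Merge duplicates, and discard artifacts, uninterpretable signals and those confined to a few bins. Proceed only when microglia and astrocytes each appear with several coherent markers.
7. Using the same width and signatures for every mouse, average the glial component weights by distance from the nearest plaque. Compare diets with the mouse as the replicate.

These curves describe local glial signal. Telling whether there are more cells or more expression per cell will still require segmentation.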